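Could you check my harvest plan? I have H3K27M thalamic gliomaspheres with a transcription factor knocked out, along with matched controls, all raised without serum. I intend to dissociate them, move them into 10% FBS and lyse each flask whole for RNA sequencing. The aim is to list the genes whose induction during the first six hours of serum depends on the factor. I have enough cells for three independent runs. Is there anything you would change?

A brief serum exposure followed by a whole-flask harvest is the standard design, and it can mislead when the question is whether cells stay stem-like. Controls may rebuild spheres only after weeks of die-off, while their adherent neighbors can silence the factor. That question needs four to five weeks of culture and separate analysis of the fractions.

Your question, however, concerns the first six hours. No prolonged selection has occurred by then, and there are no regrown spheres for pooling to obscure. Go ahead as planned.

1. Seed both genotypes at equal density, using one serum lot.
2. Collect baseline samples, then harvest at six hours from serum and from identically dissociated cultures in stem medium.
3. Pellet any unattached cells and combine them with the lysate from their flask.
4. Perform your three runs on different days, balancing genotypes across library batches.
5. Test the interaction between genotype and medium at six hours, including run in the model and controlling the false discovery rate.

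Confirm the leading genes by qPCR with a second guide or a rescue construct.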